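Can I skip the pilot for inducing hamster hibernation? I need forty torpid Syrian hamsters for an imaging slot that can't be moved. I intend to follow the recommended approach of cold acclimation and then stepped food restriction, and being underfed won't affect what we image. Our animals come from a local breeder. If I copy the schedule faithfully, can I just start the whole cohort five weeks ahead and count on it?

Run the pilot. The schedule is the right thing to try, since cold and short days alone take about three months, whereas with restriction almost all animals of either sex start about a month after entering the cold. But that timing holds for one outbred stock, and your breeder's may differ. Food shortage is probably what makes the difference, although stock, weight and housing may contribute.

Copy the whole procedure before changing anything:

1. Decide with your veterinarian when an animal will be warmed and refed. Failed arousal can be fatal.
2. House the hamsters at 5 °C with 8 hours of light daily for three weeks, and keep those conditions afterwards.
3. Select animals weighing about 115–135 g when restriction begins. Those over 140 g often fail to hibernate normally, and you can't assume that the schedule suits lighter ones.
4. Randomly assign a weight-matched group to eat the same food freely.
5. Give the others 10 g on day one, 5 g on day two and 3 g daily from then on. Choose chow or sunflower seeds and stick with your choice, as seeds hold more energy.
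6. Log core temperature every 90 minutes for three to four weeks from the first ration. Expect entry around day ten, and score it separately from repeated torpor with spontaneous rewarming.

If the rationed animals start earlier, you have confirmed the trigger. If both groups start equally early, look to your animals or housing. If none starts, the schedule hasn't transferred.

Don't trim the acclimation to make room for the pilot. With short-day priming, rationing to 8–10 g daily and just one week of cold before restriction, hamsters do enter, but about half of normal animals stop cycling. Brief acclimation and underfeeding are both possible reasons, so keep the three weeks as a precaution and still prepare for rescues. Nor should you assume that 3 g daily will sustain a whole season.

Set aside seven weeks for the pilot, and commit the forty once your own animals both enter early and keep rewarming.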